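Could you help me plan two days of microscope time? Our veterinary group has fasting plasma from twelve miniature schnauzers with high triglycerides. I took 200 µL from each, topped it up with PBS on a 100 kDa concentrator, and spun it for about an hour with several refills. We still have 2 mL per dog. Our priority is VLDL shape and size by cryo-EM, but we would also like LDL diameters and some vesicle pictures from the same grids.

Spend the session on VLDL, and arrange LDL separately. Even an hour of washing leaves antibodies, fibrinogen and residual albumin in the concentrator. Their overlapping images conceal LDL, so the few you could measure would be an unreliable sample.

On the first morning, collect aligned direct-detector movies at −5 µm defocus, 0.55 nm pixels and roughly 32 electrons/Å². Keep grids whose ice is thin and vitreous and whose VLDL is recognisable as filled spheres, typically 30–80 nm, with no bilayer. Speckle is expected. Mark 18–25 nm objects as tentative, and don't wait for vesicles, which should turn up only occasionally. Let these counts determine how many images you take.

For the second day, prepare some spare plasma on a 35 nm size exclusion column to get cleaner VLDL outlines and vesicle pictures. Those fractions will be depleted of LDL, so save plasma for a trial density ultracentrifugation.

How much LDL goes unseen is unknown, particularly in lipaemic dogs. Spiking purified LDL equally into PBS and your concentrate will show whether it is being hidden.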